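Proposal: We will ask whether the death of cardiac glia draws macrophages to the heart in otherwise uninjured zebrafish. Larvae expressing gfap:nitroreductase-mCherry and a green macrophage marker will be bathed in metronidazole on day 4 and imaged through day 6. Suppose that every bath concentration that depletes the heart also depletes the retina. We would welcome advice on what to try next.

Review: Your titration changes exposure everywhere at once. Two similarly sensitive tissues will then tend to respond together, and separating them requires giving one more than the other. Here, dying neural glia could divert or activate macrophages, and a failed titration might persuade you to discard a usable line.

Try caudal vein injection next. It can deplete cardiac cells with no detectable retinal effect, even though both express the enzyme, probably because venous blood carries the bolus to the heart first. Neither a low calculated body concentration nor the drug's neural penetration excludes this, since neither gives the local dose.

Pilot doses on days 4 and 5, keeping the lowest that reduces cardiac mCherry. Inject controls with vehicle, as the puncture itself attracts macrophages. Because you need otherwise uninjured animals, inspect brain, spinal cord and gut as well as retina.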